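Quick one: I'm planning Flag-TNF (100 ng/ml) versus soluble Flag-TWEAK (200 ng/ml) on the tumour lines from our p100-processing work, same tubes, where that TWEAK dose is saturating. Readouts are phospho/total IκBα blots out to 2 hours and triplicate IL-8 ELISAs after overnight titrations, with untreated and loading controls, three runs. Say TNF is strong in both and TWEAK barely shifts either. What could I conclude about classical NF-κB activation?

The obvious reading is that soluble TWEAK is a much weaker activator of classical NF-κB than TNF in these lines. The IκBα blots would show little early IKK activity, and the overnight IL-8 would show that little output builds up later. The strong TNF response would confirm that the pathway is intact and that both assays can detect it.

A flat TWEAK response could also come from a poorly active batch, or from cells with too little Fn14 to respond, and TNF wouldn't control for either. For that to be the explanation, though, the TWEAK would have to be failing to engage its receptor productively. You are using the same tubes on the same lines in which 200 ng/ml saturates p100 processing. The protein is therefore active, the cells respond to it, and the dose is enough to drive the alternative pathway fully. Even if part of the preparation were inactive, that saturation shows there is enough active ligand, and your IL-8 titrations cover the dose question further.

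So the obvious reading holds. If all three runs agree, you can conclude that soluble Flag-TWEAK triggers little IκBα phosphorylation or degradation within two hours and little IL-8 production overnight, at a dose that gives maximal p100 processing. In these tumour lines it preferentially activates alternative NF-κB signalling and is a weak activator of the classical pathway compared with TNF.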